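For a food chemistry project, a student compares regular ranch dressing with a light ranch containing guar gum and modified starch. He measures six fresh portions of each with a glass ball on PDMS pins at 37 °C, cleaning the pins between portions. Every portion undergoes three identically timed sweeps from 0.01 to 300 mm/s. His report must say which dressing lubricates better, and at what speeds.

**Which of the eighteen curves per dressing belong in the same average?**

Only those sharing a sweep number do, because shear and warmth keep changing a portion. At each speed, he should add the six first-sweep values, divide by six and calculate their standard deviation, then repeat for sweeps 2 and 3. He compares the dressings in three separate log-speed panels, including the slow end.

**What would he lose by calling sweep 1 running-in and deleting it?**

He would lose his only view of nearly intact dressing. Light ranch may start with higher friction and then fall further, looking much like regular ranch by sweep 2. Thickened emulsions may need to break down before forming an oil film, although that explanation is unconfirmed.

**How can he tell whether the dressing or the pins changed?**

He should calculate (μ₁ − μ₃)/μ₁ at the friction peak for each portion. A drop limited to new pins suggests conditioning. One that returns with every portion and differs between dressings points to sample change, though running-in may contribute.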